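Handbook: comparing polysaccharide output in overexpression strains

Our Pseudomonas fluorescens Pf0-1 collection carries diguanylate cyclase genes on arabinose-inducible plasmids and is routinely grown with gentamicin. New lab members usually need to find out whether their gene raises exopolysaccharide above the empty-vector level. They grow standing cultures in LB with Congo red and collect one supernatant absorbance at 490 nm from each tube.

These readings arise because polysaccharide carries bound dye into the pellet, leaving paler liquid. Gentamicin can precipitate Congo red and produce the same paling. A matched blank cannot reliably compensate, since soluble dye is depleted and cells may influence precipitation.

1. Grow overnights with gentamicin to hold the plasmid, then pellet and resuspend in plain LB to reduce carryover.
2. Inoculate at OD600 0.05 into LB with arabinose and 40 µg/mL Congo red. Add no gentamicin, so that it cannot remove dye.
3. Include dye-free cultures (B) for background and cell-free dye medium (C) for total dye, both without gentamicin.
4. Incubate together, disperse pellicles, and spin at 14,000 × g for five minutes to clear the liquid. For sample absorbance S, percent bound is 100 × [1 − (S − B)/C]. Normalize to biomass if growth varies.
5. Compare endpoint counts on selective and plain agar, because plasmid loss weakens apparent effects.
6. Incubate and spin sterile dye medium with and without each additive, since the evidence on gentamicin is qualitative and other additives are untested. Red pellets or lowered absorbance signal interference.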